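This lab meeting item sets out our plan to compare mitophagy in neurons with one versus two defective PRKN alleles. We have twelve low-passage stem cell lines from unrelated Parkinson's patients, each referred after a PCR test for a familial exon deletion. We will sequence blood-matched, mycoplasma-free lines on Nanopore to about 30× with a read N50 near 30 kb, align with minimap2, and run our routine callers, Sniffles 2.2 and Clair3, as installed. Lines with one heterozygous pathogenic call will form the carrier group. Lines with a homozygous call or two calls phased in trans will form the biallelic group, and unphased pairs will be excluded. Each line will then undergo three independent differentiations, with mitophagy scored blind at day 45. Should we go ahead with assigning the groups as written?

Does one pathogenic call mean one defective allele? Only if a second would have been detected. These patients have Parkinson's, so a hidden second variant is plausible, and a PCR for the familial deletion would not exclude it.

Could depth or culture mislead me? About 30× should suffice for most small variants, while low passage and blood matching make culture changes and swaps lesser worries. Phasing may fail across such a large gene, but excluding unphased pairs costs sample size rather than corrupting the groups.

Won't long reads catch every rearrangement? They should cross the breakpoints, but the caller must still report them. PRKN rearrangements can span hundreds of kilobases, and Sniffles by default checks large deletions and duplications for the expected change in coverage. A deletion on one chromosome overlapping a duplication on the other leaves normal depth across the shared stretch, so either call, or both, could be filtered out. A large inversion with distant breakpoints could also be overlooked. I don't know that any line has such a genotype, but nothing in the plan would reveal it.

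Would replication or blinding rescue that? No, because three differentiations would simply repeat the wrong label. With twelve lines, even one biallelic line among the carriers could appreciably shrink the difference.

So I would sequence as planned, but not assign groups from the default calls alone. First, I would rerun Sniffles with filtered candidates retained and inspect split reads and haplotype-specific depth across PRKN and its flanks, particularly in lines with fewer than two calls. Second, I would confirm any new junction by PCR in the line and matched blood, then apply your phasing rule. I expect most assignments to stand, and am unsure whether any will change, but I am confident this inexpensive review belongs before differentiation.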